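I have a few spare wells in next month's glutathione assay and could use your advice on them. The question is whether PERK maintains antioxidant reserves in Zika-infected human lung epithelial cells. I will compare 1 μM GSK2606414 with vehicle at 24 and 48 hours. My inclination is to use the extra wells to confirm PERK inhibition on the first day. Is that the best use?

Use them to blot phosphorylated and total IRE1α together with PERK at both harvests. In these infected cells, the inhibitor leaves IRE1α alone at 24 hours but partly suppresses its phosphorylation by 48, so your proposed check would overlook a second affected pathway. Compare the phospho-to-total ratio between drug and vehicle at each time. Expect blocked PERK with intact phospho-IRE1α at 24 hours, and call that glutathione change PERK-dependent. With both down at 48 hours, write up that result as the effect of a treatment that reduces phosphorylation of both proteins.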